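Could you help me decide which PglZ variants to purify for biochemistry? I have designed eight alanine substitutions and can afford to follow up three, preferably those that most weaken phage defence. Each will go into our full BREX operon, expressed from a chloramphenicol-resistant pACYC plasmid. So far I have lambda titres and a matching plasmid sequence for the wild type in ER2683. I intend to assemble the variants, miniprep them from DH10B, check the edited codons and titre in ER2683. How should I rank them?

Rank them by fold protection, but first change your cloning route so that the assemblies go straight into ER2683. Your data show that this strain maintains the working system. DH10B can return BREX plasmids with inactivating mutations, possibly because the active system harms it and defective copies are favoured. A codon check would miss that damage, and you could spend months purifying proteins whose substitutions were harmless.

1. Make and verify each substitution in a small plasmid carrying pglZ alone.
2. Amplify each mutant gene, and amplify the remainder of the operon plasmid as two overlapping fragments. Gel-purify the three pieces and assemble them. Prepare a wild-type assembly too.
3. Transform each reaction directly into ER2683, even if it gives fewer colonies. Allow recovery, then select on 25 µg/mL chloramphenicol.
4. Sequence entire plasmids from several colonies per variant, since damage can lie far from pglZ and the junctions. Freeze correct clones in ER2683.
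5. Titre lambda on each variant, wild type, empty vector and a pglZ deletion, using at least three biological replicates.
6. Divide the empty-vector titre by each test titre. Shortlist the variants whose protection falls reproducibly furthest from wild type towards the deletion, and treat differences within replicate scatter as ties.

If sequencing keeps revealing different inactivating changes, look at the wild-type assembly before picking more colonies. Damage there as well calls for another host. Damage confined to one variant suggests an effect of that substitution, while the same error in every clone points to a template or primer.

The evidence for this host effect is narrow, and its mechanism is untested. You can check whether it applies to your operon by putting some wild-type assembly into both strains and comparing the fractions of intact, active clones.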